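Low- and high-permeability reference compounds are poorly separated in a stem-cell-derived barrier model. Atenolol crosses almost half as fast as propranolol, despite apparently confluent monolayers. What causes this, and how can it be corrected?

The likeliest cause is paracellular leak, since confluent cells can still have immature junctions. Run Lucifer yellow and compare each compound's permeability with cell-free inserts.

1. If Lucifer yellow exceeds roughly 1 × 10⁻⁶ cm/s, suspect junctions or edge gaps. Stain whole membranes for ZO-1, optimise seeding density and assay at peak TEER. Measure daily to find it, since human iPSC brain models often peak two days after seeding, while mouse ES-derived ones can need a week. For brain models, try hydrocortisone or astrocyte co-culture.
2. If TEER falls during the assay, handling is responsible. Use warm buffer containing calcium and magnesium, and wash gently.
3. If the barrier is tight but propranolol approaches its cell-free rate, unstirred layers or the filter are limiting. Shake at about 100 rpm.
4. If propranolol recovery is below 80%, suspect binding or lysosomal trapping. Use low-binding plates and 1% receiver BSA.

If leak persists, rank compounds in MDCK cells.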